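How long must you watch before saying that nothing happens? Microbiologists who spread E. coli mutants around a spot of antibiotic usually see resistant colonies in the cleared zone within two days. With sulfonamides, resistant cells grow so slowly that the plates need about a week. Read on the usual day, they suggest that no mutant resists.

Biochemists can be fooled over a single afternoon. A TANGO2-family protein mixed with oxidised heme may take hours to develop the absorbance peak that signals binding, possibly because it prefers reduced heme. A prompt scan files it as a nonbinder.

In both cases, a waiting time suited to quick performers turns "not yet" into "never".

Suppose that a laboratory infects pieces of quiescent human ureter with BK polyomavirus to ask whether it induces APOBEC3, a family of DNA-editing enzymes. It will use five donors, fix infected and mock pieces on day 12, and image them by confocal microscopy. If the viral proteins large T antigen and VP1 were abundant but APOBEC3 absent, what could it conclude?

Here too, a single look must distinguish a missing response from an unhurried one. Abundant viral protein resembles the finished bacterial lawn outside the zone: it makes the experiment seem complete while the event of interest is still to come. Reporting no induction would risk denying a real response. And whereas a plate can go back in the incubator, fixed tissue is finished, so the wait must be planned.

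Only experience with this tissue says how long. APOBEC3 can be almost undetectable at day 14, and emerges as infected cells break down and are pushed from the surface, probably in part through late interferon signalling. The laboratory should call its result inconclusive and fix new infected and mock pieces at about day 21, with a positive staining control. It should confirm that VP1-positive cells are being extruded, then score their virus-negative neighbours, where most of the signal lies.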